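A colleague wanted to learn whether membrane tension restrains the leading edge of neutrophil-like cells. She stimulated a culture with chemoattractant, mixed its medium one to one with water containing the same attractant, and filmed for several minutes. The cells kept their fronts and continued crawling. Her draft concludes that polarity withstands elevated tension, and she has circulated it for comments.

Most people would begin with equal parts water and medium, assuming that swelling must tighten the membrane. However, stimulated HL-60 cells can accommodate a fall from 280 to 140 mOsm without measurably changing tether force. Her persistent fronts may simply mean that tension barely moved. The basis for this is slim and reports conflict, so she needs to check her own culture.

She should compare one, two and three volumes of water at constant attractant concentration. Three volumes gives about 70 mOsm, where increased tension and lost polarity are expected. At each dose, she should pull tethers by atomic force microscopy from the same cells beforehand and about five minutes afterward, accepting only single tethers that break within 15 seconds. The smallest addition that repeatably raises the force step at breakage is the one at which to judge polarity.

Any effect should then be reproduced without dilution, using 40% radial stretch and control cells plated on an already stretched substrate. As it stands, the draft shows only that polarity survives half-strength medium.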